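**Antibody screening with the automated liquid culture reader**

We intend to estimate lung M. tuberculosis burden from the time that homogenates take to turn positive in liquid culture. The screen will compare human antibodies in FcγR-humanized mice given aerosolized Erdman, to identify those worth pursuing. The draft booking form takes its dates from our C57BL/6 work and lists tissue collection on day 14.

1. Change collection to about day 21. By plate count, untreated humanized lungs lag behind C57BL/6 at two weeks and catch up by four, so early controls may leave little measurable margin on any instrument.
2. Use about 18 colony-forming units, with 50 μg of antibody intraperitoneally one day before and ten days after exposure. This schedule reveals protection on plates, making it the starting point for liquid culture.
3. Plate the first run's homogenates in parallel to calibrate the reader, then score each antibody against humanized controls.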